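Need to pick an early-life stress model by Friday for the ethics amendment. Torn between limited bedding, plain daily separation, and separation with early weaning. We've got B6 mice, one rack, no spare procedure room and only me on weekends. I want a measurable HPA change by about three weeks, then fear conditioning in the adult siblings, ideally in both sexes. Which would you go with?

I'd go with limited bedding. It stays on your rack and needs only routine weekend checks. From P2 to P9, house dam and litter on a fine mesh floor with half a nestlet, leaving controls on normal bedding and neither group changed.

Measure basal corticosterone and weight at P9, when the effect is best established, as it may fade by P21. Adult fear effects can differ by sex, so plan on roughly eight to ten litters per group, with litter as the unit.

Plain separation is unreliable in B6. Adding early weaning means daily separations and intensive weanling care. It can raise resting P21 corticosterone on recovery gel alone, probably partly through undernutrition, but expect little or no rise on moistened chow, so pilot the diet if you choose it.

Write both sampling ages, a P21 stress challenge and pup welfare endpoints into the amendment to avoid needing another.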